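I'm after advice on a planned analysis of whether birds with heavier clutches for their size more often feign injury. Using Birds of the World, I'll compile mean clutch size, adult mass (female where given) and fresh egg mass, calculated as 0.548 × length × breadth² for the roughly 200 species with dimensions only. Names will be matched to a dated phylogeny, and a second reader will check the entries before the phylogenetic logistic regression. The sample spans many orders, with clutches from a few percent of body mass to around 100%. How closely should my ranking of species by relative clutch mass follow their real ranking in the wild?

If the ranking came out wrong even though every entry had been copied correctly, I would suspect something the second reader cannot see, starting with the egg formula. Its coefficient combines shape and density, and gives grams when dimensions are in centimetres. Both properties vary among orders, so the error could follow phylogeny. But fresh eggs have very similar densities, and length and breadth already capture most of the variation in shape. I would expect errors of roughly 2 to 5%, occasionally more, which could only swap close neighbours, even when calculated and weighed eggs are mixed.

Next I wonder whether handbook means represent wild breeding females. Clutch size and body mass may come from different populations or seasons, and using unsexed mass inflates the ratio where females are larger, as in many raptors, and deflates it where males are larger. These errors might be roughly 10 to 25%, and greater in a few strongly dimorphic species. To scramble the overall order, however, they would need to approach twofold across much of the sample, because your values span something like thirtyfold. A bird truly at 10% might be entered at 8% or 12%, but it will stay well below one at 50%.

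I would expect your ranking to follow the real one closely, with a rank correlation of roughly 0.9 or better. Species with similar ratios will trade places, but light, intermediate and heavy clutches will be well separated, so the measure is suitable for your regression as planned.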